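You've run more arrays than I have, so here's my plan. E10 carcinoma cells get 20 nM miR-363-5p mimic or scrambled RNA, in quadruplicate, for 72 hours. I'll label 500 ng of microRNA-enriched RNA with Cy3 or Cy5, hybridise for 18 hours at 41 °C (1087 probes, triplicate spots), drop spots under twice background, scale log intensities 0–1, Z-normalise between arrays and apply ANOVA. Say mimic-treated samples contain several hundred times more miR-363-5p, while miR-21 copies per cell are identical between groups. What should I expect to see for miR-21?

We're comparing equal RNA masses, so let's first ask whether the mimic crowds miR-21 out of the 500 ng. A typical microRNA-enriched preparation is mostly tRNA and small ribosomal RNAs, roughly a picogram or more per cell. Since miR-363-5p normally starts scarce, even a generous million copies after transfection would add only about 0.01 pg. That dilutes miR-21 by around 1%, whereas halving it would require the mimic to weigh as much as everything else.

Next we check the scaling. If the mimic becomes the brightest spot, the 0–1 step compresses the other values. But that step is linear, so Z-normalising each array cancels it. What survives is the mimic's effect on the mean and spread. Suppose, roughly, that 300 probes pass the filter with a standard deviation of two log2 units, and one rises by eight. The mean moves about 0.03 and the spread grows by a few percent at most, lowering a bright miR-21 by around 0.1 Z units or less. A substantial shift would need many other probes to change or cross the filter, which nothing here establishes.

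Finally, dye bias wouldn't fully cancel if dye always tracked treatment, so we label two samples per group with each dye.

We should expect miR-21 to look essentially unchanged, while miR-363-5p rises strongly. There may be a slight downward nudge from normalisation, which we wouldn't read as repression.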